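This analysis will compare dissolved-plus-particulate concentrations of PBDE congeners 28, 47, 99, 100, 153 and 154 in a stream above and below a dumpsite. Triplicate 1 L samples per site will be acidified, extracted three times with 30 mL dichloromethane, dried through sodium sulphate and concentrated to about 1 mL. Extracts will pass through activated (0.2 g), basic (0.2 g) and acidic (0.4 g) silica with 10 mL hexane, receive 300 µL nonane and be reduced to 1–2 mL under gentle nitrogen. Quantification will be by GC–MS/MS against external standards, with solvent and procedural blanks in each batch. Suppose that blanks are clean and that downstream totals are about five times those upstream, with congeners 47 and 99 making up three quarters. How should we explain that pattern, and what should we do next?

Let's start with the fingerprint. Congeners 47 and 99 dominate commercial penta-BDE, used widely in polyurethane foam, so discarded furniture and vehicle seating are natural sources. Clean blanks argue against laboratory contamination.

Could losses mislead us, given that external standards won't correct for them? These hydrophobic congeners partition strongly into dichloromethane, tolerate acidic and basic silica, and should elute from 0.8 g of sorbent in 10 mL hexane. Evaporative loss should be small because we add nonane and never reach dryness. Some particle-bound material may escape extraction, but to manufacture a fivefold difference, upstream recovery would have to be one fifth of downstream recovery. That is implausible with identical handling, and a more turbid downstream sample would, if anything, be underestimated.

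So we read this as a penta-BDE input between the sites, most likely dumpsite runoff or leachate carrying contaminated particles, with absolute concentrations perhaps somewhat low. Next, we sample the leachate, drainage channels, sediment and any other inflows to locate the entry point, in both dry and wet weather. We should measure suspended solids and flow to assess transport and load, add labelled surrogates to refine concentrations, and include BDE-183 and BDE-209 to cover the octa and deca products.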